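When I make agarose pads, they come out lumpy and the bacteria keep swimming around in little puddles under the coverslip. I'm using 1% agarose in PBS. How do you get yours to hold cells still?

Your pads are probably too wet, and the lumps suggest that the agarose is either incompletely melted or setting before you flatten it. I'd go up to 1.5%, cast between glass and use much less culture.

1. Melt 0.15 g of agarose in 10 ml of buffer in short microwave bursts, swirling until no transparent specks remain. PBS is fine for snapshots, but use a clear growth medium if you want cells to divide.
2. Keep it at about 65 °C while you work. Small aliquots save repeated boiling, which concentrates the stock.
3. Make spacers about 1 mm high, using two slides laid on a flat piece of glass. Pipette a slight excess of agarose between them and immediately lower a clean slide on top.
4. Leave it undisturbed for 15 to 20 minutes, then slide the top glass off sideways. Cut squares of 5 to 10 mm from the smoothest part.
5. Spot on 0.5 to 1 µl of culture at an OD600 of about 0.2 to 0.5. If you need more cells, concentrate them rather than adding volume.
6. Wait until the spot has completely disappeared, usually 5 to 10 minutes. This matters most, since even a thin film lets bacteria swim. Tilt the pad under a lamp to check.
7. Lower the coverslip gently, without pressing or sliding it. For imaging beyond about 15 minutes, seal with VALAP or cast the pad in a Gene Frame.

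On your next attempt, spot three pads and dry them for 5, 10 and 15 minutes. Swimming everywhere means the pad is still wet, while isolated puddles point to an uneven surface or dust. If the whole field creeps in one direction, the pad is shrinking or changing temperature, so seal it and give it 15 minutes on the stage. Should cells still wriggle on a flat, properly dried pad, go to 2%.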